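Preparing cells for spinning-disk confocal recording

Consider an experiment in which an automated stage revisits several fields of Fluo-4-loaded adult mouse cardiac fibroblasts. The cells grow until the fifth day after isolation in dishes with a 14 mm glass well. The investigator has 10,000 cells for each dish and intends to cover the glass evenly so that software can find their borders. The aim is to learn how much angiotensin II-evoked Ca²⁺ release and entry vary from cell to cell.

Confine the cells to one small patch exceeding about 300 cells/mm², even though they will be analyzed singly. Covering the well gives only about 65 cells/mm². By day five, such sparse cells resemble myofibroblasts, with reduced release and potentially undetectable entry. Better optics cannot recover a response that the cells have lost.

After 24 hours of pre-plating, resuspend the cells and deposit 10,000 in 10 µL on dry glass. For N attached cells in a drop of diameter d, density is N/(πd²/4), so the drop should be no wider than about 6 mm. Keep it humidified for one to two hours before gently adding 1–2 mL of medium. Exchange serum for 0.01% bovine serum albumin at least a day before recording.

Set all stage positions in the patch interior, and replace automatic outlines with small regions inside individual cells. Because the target density is only thinly supported, verify it in these dishes by counting nuclei, staining for the myofibroblast marker α-smooth muscle actin, and confirming both responses in controls.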